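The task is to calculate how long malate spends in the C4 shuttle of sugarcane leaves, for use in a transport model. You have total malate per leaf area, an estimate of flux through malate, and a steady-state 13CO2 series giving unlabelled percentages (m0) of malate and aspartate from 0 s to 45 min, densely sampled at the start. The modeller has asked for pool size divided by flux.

Get the pool size right first by fitting malate m0 against aspartate m0 across individual 0–20 s samples. With intercept a, residence time is total malate × (100 − a)/100, divided by flux. Aspartate is nearly all photosynthetic, so it tracks the shuttle, assuming active malate labels about as quickly. Sizing the pool from the late plateau can add slowly labelled malate from other metabolism, giving only an upper limit on residence time. Reports disagree on how much this matters, so run the model with both pool sizes from your own leaves.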